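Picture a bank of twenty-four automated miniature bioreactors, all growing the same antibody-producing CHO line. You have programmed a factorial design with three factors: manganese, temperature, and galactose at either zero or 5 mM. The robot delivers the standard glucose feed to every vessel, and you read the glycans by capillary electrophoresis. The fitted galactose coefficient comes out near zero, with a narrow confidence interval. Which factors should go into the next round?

You will be tempted to remove galactose. But your coefficient describes only a small addition against a large glucose background. A precursor that looks idle there may work once it replaces a good share of the glucose, and no statistical design can vouch for a regimen it never included.

So redefine the factor as the fraction of fed sugar. If the robot normally delivers S grams of glucose, have it deliver f times S of galactose, with glucose making up the remainder, at every sugar feed. Try zero, 10, 21, 42 and 83 percent. Manganese is a cofactor, so it can stay a bolus. Follow viability, osmolality and residual glucose, and back off f if glucose runs dry. Watch for automatic top-ups, which would quietly change your factor. Then keep the lowest fraction that shifts the glycans enough at a tolerable titer.

Is this glucose competition? We don't know, because the evidence tangles ratio with dose and timing, and laboratories report mixed outcomes. Find out for your cells by reserving vessels for identical galactose deliveries with glucose left uncut.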